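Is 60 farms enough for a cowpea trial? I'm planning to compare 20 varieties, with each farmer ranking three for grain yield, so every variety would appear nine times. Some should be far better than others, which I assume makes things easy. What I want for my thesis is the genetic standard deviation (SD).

No. Big differences sharpen the order, but when genetic SD is roughly twice residual SD or more, fitting means to sparse rankings and then weighting by precision tends to underestimate it. With nine replicates, the fit may even fail. The likely reason for the low estimate is that varieties which nearly always finish first or last get enormous variances and barely count.

Allow about 30 farms per variety below that ratio, and more above it, possibly over 100. If 60 farms is your ceiling, borrow scales and weigh the grain.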